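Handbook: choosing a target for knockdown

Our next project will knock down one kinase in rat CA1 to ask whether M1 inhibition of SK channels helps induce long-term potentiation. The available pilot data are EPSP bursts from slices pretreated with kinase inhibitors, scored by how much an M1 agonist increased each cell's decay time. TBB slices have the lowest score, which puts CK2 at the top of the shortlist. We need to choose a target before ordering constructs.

Base the order on which inhibitor protects SK current from the agonist. The pilot ranking could send months of work after the wrong kinase. CK2 inhibitors slow EPSP decay unaided, so a low score may only mean that the EPSP was already long. Scoring against the pretreated baseline erases the evidence of this.

1. Retrieve the pilot's starting time constants in milliseconds. Longer values in TBB undermine its ranking. Stable input resistance is no reassurance, because decay can shift without it changing.
2. Apply each inhibitor to fresh cells for 20–30 minutes, then repeat in cells already exposed to apamin. Continued slowing shows an action outside SK. Published findings are inconsistent, so this needs checking in our slices.
3. Incubate separate slices for an hour or more in vehicle, 10 μM TBB, 10 μM TMCB or 100–200 nM Go6976. TMCB gives a second test of CK2, while Go6976 tests the rival candidate, PKC.
4. Establish perforated-patch voltage clamp with 80 μg/ml gramicidin in a potassium-based solution, which preserves intracellular signaling. Add 1 μM TTX and 10 μM XE-991 to remove sodium and KCNQ currents.
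5. Depolarize from −50 to +10 mV for 100 ms and measure the outward tail back at −50 mV. Collect baseline, agonist and finally 100 nM apamin responses. This is the decisive measurement, since subtracting the apamin response isolates SK.
6. Find each cell's remaining fraction, F = (I_agonist − I_apamin)/(I_baseline − I_apamin). Expect roughly half to remain in vehicle.
7. Estimate each inhibitor's difference from vehicle with a confidence interval, and choose the kinase whose inhibition brings F toward 1. For CK2, require TBB and TMCB to agree. If only Go6976 protects the current, pursue PKC. If the intervals are too wide to tell, record more before ordering.
8. Record the limits of the decision. Small groups can overlook a partial CK2 role, and somatic recordings may not reflect spine channels.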